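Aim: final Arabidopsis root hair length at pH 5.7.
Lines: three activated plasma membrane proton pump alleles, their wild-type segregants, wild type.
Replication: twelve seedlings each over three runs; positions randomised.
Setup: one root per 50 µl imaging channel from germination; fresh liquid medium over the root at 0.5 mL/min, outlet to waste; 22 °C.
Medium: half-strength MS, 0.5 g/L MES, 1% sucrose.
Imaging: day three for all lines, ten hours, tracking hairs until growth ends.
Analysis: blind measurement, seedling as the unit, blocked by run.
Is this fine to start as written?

Activated proton pumps will tend to acidify the medium, and 0.5 g/L MES is only about 2.5 mM buffer. In a static 50 µl channel, that could leave the mutants growing at a different pH from their controls. Here, however, 0.5 mL/min supplies a channel volume every six seconds, and the outflow goes to waste. Acid has little chance to accumulate, so stronger buffering is unnecessary. The cell wall may remain more acidic in the mutants, but that is part of their phenotype in medium held at pH 5.7.

The same flow replenishes oxygen and nutrients. It exerts some drag on the hairs, but every line experiences it from germination, so there is no sudden change at imaging or difference in treatment between genotypes. Sucrose can likewise influence hair growth, but is a common condition of the comparison.

The alleles could alter germination time or elongation rate, which would make a single snapshot misleading. Following hairs until they stop separates final length from growth speed and greatly reduces that concern. Arabidopsis hairs usually finish elongating within several hours, so ten hours should capture completion for those starting early in the session. Wild-type segregants address genetic background, randomised positions and blocking address channel and run effects, and treating the seedling as the unit avoids counting its hairs as independent replicates. Twelve seedlings per line may miss a subtle difference, but is a reasonable number for estimating length and detecting a substantial one, particularly with blind measurement.

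The design measures the stated trait under the stated pH, with suitable controls. Start it as written.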